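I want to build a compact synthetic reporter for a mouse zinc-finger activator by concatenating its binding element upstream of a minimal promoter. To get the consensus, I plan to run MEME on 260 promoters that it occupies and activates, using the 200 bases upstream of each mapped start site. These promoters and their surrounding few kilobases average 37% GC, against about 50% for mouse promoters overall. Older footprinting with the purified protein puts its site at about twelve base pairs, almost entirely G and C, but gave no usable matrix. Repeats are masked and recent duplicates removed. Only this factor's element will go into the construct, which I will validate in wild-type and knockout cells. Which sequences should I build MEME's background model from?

MEME scores a candidate motif by how much better it explains the letters than the background does. Your promoters sit in regions of 37% GC, while the footprint suggests twelve bases that are nearly all G or C. The usual choice is a background from the input sequences themselves, so let us see whether it could fail here.

The most plausible failure is that the model learns the binding sites as background and then discounts them. You have 52,000 bases, and one site per promoter would contribute about 3,100, or 6%. That raises overall GC by only around four points. A high-order model could absorb recurring pieces of the site, but a low-order model has little capacity to do so.

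Would mouse promoters in general be safer? At 50% GC, each G or C has a probability of 0.25, compared with 0.185 at 37%. Across twelve positions, your site is therefore about 37 times more surprising against the lower figure. The general background would weaken the signal you want while making ordinary AT-rich stretches look enriched.

Perhaps the AT richness is itself biologically important, and matching it would hide something. It extends over kilobases, however, which suggests regional composition, and your construct needs only this factor's GC-rich element. Discounting that composition is useful. The surrounding DNA is a less exact match than the input, since GC content often rises near start sites.

Repeats and duplicates could manufacture a motif, but you have dealt with them. A common GC box might also appear, although changing the background would not reliably distinguish its owner, and your knockout comparison will test dependence on this factor.

Build a first-order background from the same 260 masked, 200-base sequences that you give MEME. I am confident that this is the appropriate choice, though recovering the motif still depends on enough sites lying within those windows. Before ordering the concatemer, check that the chosen motif agrees with the footprint's approximate width and GC richness.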